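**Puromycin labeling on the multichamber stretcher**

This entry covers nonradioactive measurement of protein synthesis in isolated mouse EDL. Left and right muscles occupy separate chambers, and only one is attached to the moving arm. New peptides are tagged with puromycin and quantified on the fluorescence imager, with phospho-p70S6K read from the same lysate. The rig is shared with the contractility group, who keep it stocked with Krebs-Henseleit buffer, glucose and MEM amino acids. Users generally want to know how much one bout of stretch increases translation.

A quick run in the stocked buffer could show brighter phospho-p70S6K bands beside unchanged puromycin lanes, and you might wrongly conclude that stretch does not affect translation. That buffer can sustain the signaling response without a detectable synthesis response. The limitation lies in the incubated muscle, so a different label or detector should not be expected to remove it.

1. **Fill every chamber with high-glucose DMEM (25 mM glucose).** This is the most consequential step, because DMEM supports increases in both endpoints. Do not improvise an enriched buffer, as the necessary ingredient has not been identified.
2. **Set optimal length, near 13.5 mN passive tension.** This gives all muscles a comparable starting point. Maintain 37 °C and 95% O₂/5% CO₂ to keep them viable.
3. **Equilibrate for 30 minutes and exchange the medium half-hourly.** The tissue needs recovery time and a steady nutrient supply.
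4. **Run intermittent 15% stretch for 90 minutes.** Hold the partner at optimal length to provide that animal's baseline.
5. **Include 1 µM puromycin during the final 30 minutes.** Time all chambers identically, since signal accumulates with exposure.
6. **Rinse in cold PBS, freeze, lyse and blot equal amounts of protein.** Divide whole-lane puromycin signal by total protein stain to correct for loading, then calculate the stretched-to-resting ratio for each mouse.
7. **Probe those lysates for p70S6K Thr389 and 4E-BP1 Ser64.** Record total 4E-BP1 separately, because it can drop and distort ratios. Treat both muscles of additional pairs with 150 nM rapamycin, which should abolish these phosphorylation responses. Controls done in another medium must be repeated.
8. **Pilot before booking a cohort.** Support for DMEM comes from small radiotracer experiments in one lab, so establish that the puromycin signal itself rises on this rig. Set animal numbers from that effect and its variability. If only phosphorylation rises, review the medium before using more mice.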